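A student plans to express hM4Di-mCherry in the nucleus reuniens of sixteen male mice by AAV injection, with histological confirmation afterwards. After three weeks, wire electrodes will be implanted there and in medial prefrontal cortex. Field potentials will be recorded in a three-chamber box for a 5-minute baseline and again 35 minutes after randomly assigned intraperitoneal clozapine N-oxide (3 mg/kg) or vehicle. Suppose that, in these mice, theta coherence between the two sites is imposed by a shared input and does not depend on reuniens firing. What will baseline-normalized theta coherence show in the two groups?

Field potentials mainly reflect synaptic currents, so a shared theta input can keep both sites coherent even when reuniens neurons stop firing. Opening potassium channels through hM4Di may change local amplitude, but coherence should hold unless theta falls towards the noise floor, which is unlikely with that input intact.

The reagent with the most plausible second action is clozapine N-oxide. Some converts to clozapine, which could affect arousal and theta through native receptors, and vehicle doesn't control for that. However, it would have to appreciably alter the shared drive or locomotion, and a single 3 mg/kg dose usually does little to either in mice. An unexpected drop would justify testing the drug in mCherry-only animals, but I wouldn't predict one.

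The injection, any solvent and a second exposure to the box can also change movement and therefore theta. Both groups get these, so they could shift both values somewhat without separating them. Virus and electrode damage are likewise shared and already present at baseline.

I expect baseline-normalized coherence to stay near 1, or 100%, in both groups, with no meaningful treatment difference. That result would be entirely compatible with successful inhibition of reuniens firing.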